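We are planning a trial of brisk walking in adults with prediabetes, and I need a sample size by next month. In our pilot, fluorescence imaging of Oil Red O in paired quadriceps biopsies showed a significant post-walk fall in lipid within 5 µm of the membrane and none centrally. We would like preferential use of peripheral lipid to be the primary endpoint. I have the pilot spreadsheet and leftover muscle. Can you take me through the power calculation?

The effect size in that spreadsheet needs checking first. Oil Red O pushes the apparent lipid distribution towards the membrane and can show an unchanged centre where BODIPY 493/503 shows comparable losses in both regions. Your endpoint is the very contrast that this distorts. Statistical significance cannot exclude a bias common to all sections, and a larger trial would only estimate it more precisely.

Use the month to remeasure the pilot.

1. Section the leftover muscle, with both biopsies from each person on a single slide. After fixation and fibre-type and laminin labelling, give the sections 20 minutes in BODIPY in the dark.
2. Acquire images within roughly 24 hours, because droplet counts can decline afterwards. Use 488 nm excitation and state the emission range.
3. Sample no fewer than 13 fibres per type per biopsy, and refine that number by repeatedly subsampling a larger set.
4. Define peripheral bands of both 2 µm and 5 µm, each with its remaining centre. At uniform thresholds, obtain content as 100 × stained area / region area, plus droplet density and size.
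5. Follow identical fibres through serial sections and calculate 100 × SD / mean. The change you hope to detect should exceed this variation.
6. Test the region-by-time interaction. For each person, also subtract the central percentage loss from the peripheral percentage loss.

If a worthwhile contrast survives, a first estimate for detecting it within one group is n = 7.85 × (SD / difference)², for 80% power at a two-sided 5% level. Use the SD of the individual contrasts and a conservative difference, and allow extra participants for small samples and dropouts.

If it disappears, consider whole-fibre depletion as your endpoint, since that depends less on the dye. Either way, use BODIPY in the trial. Support for it is limited and comes from lean men, so budget for electron microscopy in a subset.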